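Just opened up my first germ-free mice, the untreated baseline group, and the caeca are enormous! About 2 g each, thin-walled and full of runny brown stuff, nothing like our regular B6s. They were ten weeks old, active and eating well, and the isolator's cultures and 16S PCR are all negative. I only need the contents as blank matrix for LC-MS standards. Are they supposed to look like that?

Yes, that's exactly how germ-free caeca look. Without bacteria to break them down, mucus and undigested carbohydrate accumulate and draw in water, so 2 g at ten weeks is normal, compared with roughly 0.3 to 0.6 g in a conventional B6. The contents are fine to use.

To make a good blank matrix:

1. Open each caecum over a chilled, preweighed tube, as the wall tears easily. Avoid scraping in tissue or blood.
2. Pool and homogenise the contents, then freeze single-use aliquots at -80 °C.
3. Dry a weighed aliquot. Germ-free contents are wetter than colonised ones, so match them to your samples by dry weight.
4. Run an unspiked extract first. Microbial products such as secondary bile acids should be essentially absent, but host and dietary compounds remain, including conjugated primary bile acids, amino acids and some acetate.

Use isotope-labelled internal standards if you can, since ion suppression may differ from that in colonised samples. For any analyte already in the blank, use standard addition or a surrogate matrix.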